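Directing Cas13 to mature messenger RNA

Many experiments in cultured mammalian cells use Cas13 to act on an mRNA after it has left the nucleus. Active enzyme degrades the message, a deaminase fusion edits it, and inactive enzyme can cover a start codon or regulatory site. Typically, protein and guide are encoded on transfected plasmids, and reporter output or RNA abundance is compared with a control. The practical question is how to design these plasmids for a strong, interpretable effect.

The key choice is the guide's promoter. The customary U6 promoter yields guides that remain mostly nuclear, even when Cas13 carries an export signal. This restricts Cas13b as well as CasRx, and blocking may be partial or absent. A modified U1 cassette produces capped, exported guides that work better with the same protein.

Construct it in this order:

1. Take about 400 bp of the human U1 snRNA promoter.
2. Set the first transcribed nucleotide to adenosine. Guanosine works less well, and pyrimidines scatter initiation.
3. Substitute the guide for the complete snRNA body, excluding stem-loop 4 and the Sm site, which would send it back to the nucleus. Cas13b takes a 30-nucleotide spacer before the direct repeat, while CasRx takes a 23-nucleotide spacer after it. Existing spacers can be reused, but avoid 50-nucleotide versions.
4. Retain the native downstream region of about ten nucleotides.
5. Close with the U1 3′ box, which directs end processing. No polymerase III terminator or polyadenylation signal is needed. A few extra 3′ nucleotides on the transcript appear harmless.

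Use Cas13 without nuclear localisation signals. Export-tagged Cas13b is suitable, whereas CasRx is better left untagged.

For blocking, validate spacers with active enzyme before moving to the inactive form, and aim at the start codon to repress translation. Establish the benefit by testing identical spacers under U1 and U6, each against its own non-targeting control. Examine guide location by RNA FISH with Cas13 present, since unbound U1 guides appear unstable and may give little signal.

For nuclear processes such as splicing, keep U6 and nuclear Cas13. Support for the U1 design comes largely from transient reporter assays in human lines, with localisation established only for CasRx and blocking only for PspCas13b. Tolerance of uridine runs is inferred from mechanism. Viral delivery, animal use and protection from endogenous miRNAs remain untested and need their own controls.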